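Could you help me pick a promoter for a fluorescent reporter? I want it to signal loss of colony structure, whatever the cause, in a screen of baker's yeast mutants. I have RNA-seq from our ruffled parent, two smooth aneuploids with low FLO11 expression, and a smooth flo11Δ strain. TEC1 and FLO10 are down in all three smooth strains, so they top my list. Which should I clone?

Hold off on both. All three strains lack normal FLO11 expression, and deleting FLO11 lowers these genes, apparently through feedback. Your reporter might therefore track Flo11 and miss other smooth mutants.

Make two cis3Δ isolates, verify that they are smooth in your background and keep most of their FLO11 transcript, and sequence them beside your existing strains. Clone a promoter only if its gene shifts comparably from the parent in every smooth strain, including cis3Δ. Smoothness itself may barely affect expression, so if nothing qualifies, screen by photographing colonies.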